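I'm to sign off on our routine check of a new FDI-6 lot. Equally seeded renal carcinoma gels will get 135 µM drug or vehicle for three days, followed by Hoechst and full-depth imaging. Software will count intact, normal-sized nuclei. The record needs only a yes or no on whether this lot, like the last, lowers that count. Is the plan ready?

We're detecting objects through a label after a harmful treatment, and harmed cells can lose their label while staying put. This dose can leave about half without a Hoechst-visible nucleus, and a dead-cell dye needn't catch them. To measure cell number, I'd have to outline whole cells and score missing and fragmented nuclei.

For that to mislead me, though, I'd have to interpret a missing nucleus as a missing cell. The record asks only whether normal-looking nuclei become fewer. A cell that disappears, goes dark or breaks up its nucleus contributes to the same yes.

The plan can run as written. I'll use identical imaging and size settings in both arms, compare intact nuclei per gel, and enter whether the new lot lowers the count.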